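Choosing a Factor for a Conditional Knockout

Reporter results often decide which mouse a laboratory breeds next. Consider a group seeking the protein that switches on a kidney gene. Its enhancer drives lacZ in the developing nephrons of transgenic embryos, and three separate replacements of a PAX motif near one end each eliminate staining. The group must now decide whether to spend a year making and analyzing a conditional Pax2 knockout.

That investment assumes the motif supplies necessary activation. Yet all three replacements could damage a local protein assembly that then shuts down an otherwise capable enhancer.

Before breeding, truncate past the motif at two nested endpoints. Compare these fragments with the wild type and full-motif, spacing-preserving substitutions, scoring the fraction of transgenic embryos stained, pattern and intensity. Loss with both kinds of change supports activating input, although truncation removes neighbors too.

If a truncation stays active, invert about 50–80 bp around the motif in both normal and mutant enhancers, using two sets of breakpoints. Rescue supports local disruption, provided the unmutated inversion works. How often such rescue occurs is unknown.

Do not discard the candidate yet, particularly if inversion fails to rescue. Truncation can conceal a true activator by removing an adjacent repressor. Mutate neighboring sites alone and with the original substitution, looking for increased or restored staining. That outcome keeps the activator hypothesis alive. Whether the distant kidney gene needs this region must be settled by editing the native enhancer.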